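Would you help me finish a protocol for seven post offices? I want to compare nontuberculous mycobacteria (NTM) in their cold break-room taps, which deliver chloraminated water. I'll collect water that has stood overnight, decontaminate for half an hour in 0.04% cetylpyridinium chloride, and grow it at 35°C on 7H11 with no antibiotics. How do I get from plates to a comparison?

Establish what the colonies are first. In one chloraminated system cultured like this, mass spectrometry confirms under a tenth of first-draw isolates from the highest-count taps as NTM, yet low-count buildings yield mostly NTM. That pattern could scramble your comparison.

Acid-fast stain about 20 random colonies per sample. If nearly all stain, confirm a few as NTM and keep the count. Otherwise, identify a random 10% or more and multiply the count by that sample's NTM fraction. Low adjusted values don't demonstrate scarcity, so present both figures for every office.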